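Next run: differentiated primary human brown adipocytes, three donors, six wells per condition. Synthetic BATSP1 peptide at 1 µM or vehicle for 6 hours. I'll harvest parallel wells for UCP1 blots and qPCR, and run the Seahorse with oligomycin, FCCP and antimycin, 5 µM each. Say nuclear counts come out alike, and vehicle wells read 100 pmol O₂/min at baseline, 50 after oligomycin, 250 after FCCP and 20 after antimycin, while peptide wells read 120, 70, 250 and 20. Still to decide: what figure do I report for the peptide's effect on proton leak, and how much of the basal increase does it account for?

I'll begin with antimycin, which leaves 20 pmol O₂/min of non-mitochondrial consumption in both groups. Subtracting that gives basal respiration of 80 with vehicle and 100 with peptide, and oligomycin-resistant respiration of 30 and 50. ATP-linked respiration is 50 in both, and FCCP-stimulated respiration is 230 in both.

Could the peptide, its counterion or its solvent be injuring the cells? Damaged mitochondria can leak, and nuclear counts alone wouldn't reveal that. But injury sufficient to raise leak by two thirds would usually also reduce ATP-linked or FCCP-stimulated respiration, and neither has moved. Matching counts argue against cell loss during medium changes, the solvent is controlled, and counterion from 1 µM peptide is only micromolar. Toxicity looks unlikely.

Next I consider what the injections might do besides their intended jobs. Lipid droplets and plastic can soak up these hydrophobic compounds, and incomplete oligomycin inhibition would pass ATP-linked respiration off as leak. However, 5 µM is a generous dose, and six hours of peptide is unlikely to change the lipid content enough to affect it. FCCP can inhibit respiration in excess, so 250 may not be the true maximum, but that reading doesn't enter the leak calculation.

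Finally, I wonder what carries the extra protons. Fatty acids released by lipolysis can activate UCP1 and can also uncouple independently of it, especially in medium without albumin. Either is still proton leak, so this limits the mechanistic claim without changing the number.

I would report that the peptide raises proton leak by 20 pmol O₂/min, from 30 to 50, an increase of about 67%. That accounts for the whole of the 20 pmol O₂/min basal increase. I'd calculate this within each donor before summarising. Attributing it specifically to UCP1 would need a loss-of-function test, since the blots and qPCR measure abundance and not activity.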